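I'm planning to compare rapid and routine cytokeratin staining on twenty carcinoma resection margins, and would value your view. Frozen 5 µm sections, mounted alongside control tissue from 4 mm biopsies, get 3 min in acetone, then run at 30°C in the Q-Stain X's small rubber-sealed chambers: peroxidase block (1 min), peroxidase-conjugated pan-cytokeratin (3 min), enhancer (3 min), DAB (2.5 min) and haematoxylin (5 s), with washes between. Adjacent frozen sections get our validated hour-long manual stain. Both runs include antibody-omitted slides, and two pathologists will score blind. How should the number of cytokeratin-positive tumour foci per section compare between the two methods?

Let's draw the slide first, with a resection margin, a 4 mm control beside it, and the rubber seal on top. For a focus to turn brown, it must lie inside that seal and be wetted by every reagent. In the manual stain, we can simply spread reagent over the whole section.

Margins are often a couple of centimetres across, and ours must share a small chamber with the control. Tissue under or beyond the rubber gets no stain, and trapped air can leave further gaps. We haven't been given the chamber dimensions, but overrun is a realistic problem with this layout. If a quarter of a section is excluded, we lose roughly a quarter of evenly scattered foci, and a single peripheral focus could decide the margin status.

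Would our controls warn us? The small biopsy can fit comfortably and stain perfectly, while an antibody-omitted slide is meant to be negative anyway. Both pathologists could agree on the same false negative. Missing haematoxylin would be a useful clue, since it is applied in the chamber too, although its presence would not prove that the antibody reached that spot.

We might also worry about three minutes of antibody. However, cytokeratin is abundant in most carcinomas, the sections are thin and acetone-fixed, and we have warmth and an enhancer. Somewhat paler staining would seldom erase a whole focus, so this is a much smaller concern.

We should therefore expect similar counts within fully covered tissue, but fewer foci overall with the rapid method wherever margins overrun the chamber. Before starting, let's measure the seal's inner footprint and run a margin-sized, uniformly cytokeratin-positive section to map coverage. We can then divide large margins across slides so that all tissue sits well inside the seal, and record unstained areas as unassessed.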